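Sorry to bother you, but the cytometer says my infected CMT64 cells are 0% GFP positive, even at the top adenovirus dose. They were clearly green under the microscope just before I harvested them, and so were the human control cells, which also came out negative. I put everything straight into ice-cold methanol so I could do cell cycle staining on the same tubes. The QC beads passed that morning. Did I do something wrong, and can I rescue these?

The methanol is almost certainly responsible, and your infection worked. Alcohol fixation denatures GFP and lets it leak out of cells, which explains why the human controls went negative too. It's an easy trap, since methanol is fine for cell cycle staining alone.

The fluorescence won't return, but these tubes should still give DNA profiles. You could try a conjugated anti-GFP antibody on an aliquot of the human cells, though too little protein may remain. If your virus expresses E1A, staining for that is another way to count infected cells. Include uninfected cells with either stain.

For the repeat:

1. Run a little of each sample live to confirm GFP detection. If that's negative too, check the 488 nm laser, the roughly 530/30 filter and your gates.
2. Fix the rest in 1 to 2% methanol-free formaldehyde for 15 to 20 minutes to anchor the GFP. Heavier fixation broadens DNA peaks.
3. Wash, add cold 70% ethanol dropwise while gently vortexing, and leave for at least an hour on ice.
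4. Wash and stain for 30 minutes in 50 µg/mL propidium iodide with 100 µg/mL RNase A.
5. Acquire slowly, with doublet exclusion and single-color controls.

If you have a UV laser, Hoechst 33342 on live cells avoids fixation altogether.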